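Many processes work best when pushed only moderately, because a harder push encourages a competing outcome. Consider actin, a protein filament that molecular motors can propel in curves across a slide. At modest densities, the filaments organise into spinning rings. Pack in more and rings become scarcer, probably because the crowd keeps its members travelling in straight lanes. Adding building material ends up obstructing the building.

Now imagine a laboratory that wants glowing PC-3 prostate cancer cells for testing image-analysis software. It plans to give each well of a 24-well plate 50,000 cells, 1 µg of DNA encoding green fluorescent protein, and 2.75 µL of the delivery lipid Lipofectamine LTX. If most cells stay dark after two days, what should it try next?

Here too, raw material is supplied liberally on the untested belief that more helps, although abundance may favour the competition. The DNA corresponds to the filaments and glowing cells to the rings. The obstacle is different, probably an alarm against foreign DNA that turns expression down, but adding more would again be the wrong response.

For these cells the standard dose is already excessive, and 0.1 µg can light up roughly 70% of them. The laboratory should try 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, leaving the lipid volume alone and adding no filler DNA. It should count glowing and surviving cells after one and two days, and keep the smallest dose that performs as well as any.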